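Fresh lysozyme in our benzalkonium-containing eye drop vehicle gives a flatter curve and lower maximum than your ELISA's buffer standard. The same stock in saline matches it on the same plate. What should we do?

The vehicle is the likely culprit, since the same stock behaves in saline. My best bet is benzalkonium interfering with antibody binding or stripping the coating, which would lower the maximum. Less likely, the vehicle's pH, salt or polymer is affecting binding, or the formulation is altering the lysozyme itself.

First, dilute the samples in assay buffer containing about 1% BSA and 0.05% Tween 20. Try 1:10, 1:100 and 1:1,000, as your concentration allows, alongside lysozyme spiked into equally diluted blank vehicle. Use the lowest dilution giving 80 to 120% recovery, with corrected results agreeing at further dilutions. Drops usually contain far more lysozyme than an ELISA needs, so this may be all it takes.

On the same plate, preincubate some coated wells with blank vehicle, wash, then add buffer standard. Reduced signal points to damage to the coating. Include vehicle without benzalkonium if available, since a restored curve would implicate the preservative.

If you cannot dilute enough, prepare standards in the same final percentage of vehicle and recheck the working range with spiked controls. Don't read affected samples against the buffer curve.

If recovery stays low only for lysozyme that has been in undiluted vehicle, suspect precipitation or a change in the protein. Check content by reversed-phase HPLC and activity by a Micrococcus assay with a vehicle blank.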